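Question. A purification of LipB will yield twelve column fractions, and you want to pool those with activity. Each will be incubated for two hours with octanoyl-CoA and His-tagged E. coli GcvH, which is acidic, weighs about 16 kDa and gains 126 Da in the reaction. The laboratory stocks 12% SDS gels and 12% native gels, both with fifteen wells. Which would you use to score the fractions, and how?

Model answer. The choice seems to turn on whether a separation by size can detect a minute change in a small acidic protein. Yet proteins of that sort take up detergent poorly and often migrate out of keeping with their mass, so arithmetic cannot say whether two forms will separate.

Here the arithmetic gives a difference below 1% and points to the native gel. Following it would mean scoring a less distinct pair of bands, and perhaps throwing away weakly active fractions.

Use the SDS gel. For reasons not established, octanoylated GcvH runs ahead of apo-GcvH on 12% SDS-PAGE, and the two are better separated than on a 12% native gel. First adjust the load and run length until a mixture of apo protein and endpoint product gives two clean bands. Stop each assay in SDS loading buffer, to 1× final, and use the spare wells for apo protein, a no-enzyme control and that mixture. Pool the fractions that convert GcvH into the lower band.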